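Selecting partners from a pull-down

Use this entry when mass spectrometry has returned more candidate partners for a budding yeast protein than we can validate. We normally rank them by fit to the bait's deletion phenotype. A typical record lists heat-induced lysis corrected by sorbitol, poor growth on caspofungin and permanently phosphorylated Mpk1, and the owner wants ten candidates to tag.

1. Postpone favoring wall enzymes, because glycerol-driven pressure against a reinforced wall produces the same record.
2. Time Zymolyase lysis beside wild type and enzyme-free controls to assess digestibility.
3. Quantify unstressed intracellular glycerol per A600 to detect accumulation.
4. Knock out both GPD1 and GPD2 and rescore the phenotypes to test causation. Single knockouts can miss suppression.
5. Prioritize glycerol regulators given slow lysis, high glycerol and suppression. Prioritize wall proteins given fast lysis, normal glycerol and no suppression.
6. Otherwise retain both groups, because remodeled defective walls can also resist digestion.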